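Tests with a common weakness can agree and still be wrong. Two antibody-based surveys of where a protein binds DNA tend to overlook the same sites near gene starts, possibly because other machinery there obstructs capture in both.

Similarly, optical readings of exercising muscle can match at two detector distances while both understate oxygen loss. The probable reason is that each includes overlying fat, which responds less to exercise.

Exercise.

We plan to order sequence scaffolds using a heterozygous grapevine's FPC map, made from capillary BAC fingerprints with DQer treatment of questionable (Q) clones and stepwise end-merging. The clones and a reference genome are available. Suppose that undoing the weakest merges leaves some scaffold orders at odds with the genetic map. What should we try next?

Solution. A stricter rebuild is tempting, but it reuses the original evidence and so inherits its errors. Changing the cutoff resembles moving the detector: misleading band matches remain in view, and we might wrongly blame the genetic map.

False joins can date from the stringent first build, pass the DQer with their Q clones, and mostly hold at 1e-60. Therefore rank contigs by Q fraction, taking first those above about 20% that also have marker conflicts. Experience varies between laboratories, so check some random low-Q contigs for comparison. Align repeat-masked BAC ends to the reference. Split where two or more clones anchor to each of two chromosomes, and look also for distant clusters within one.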